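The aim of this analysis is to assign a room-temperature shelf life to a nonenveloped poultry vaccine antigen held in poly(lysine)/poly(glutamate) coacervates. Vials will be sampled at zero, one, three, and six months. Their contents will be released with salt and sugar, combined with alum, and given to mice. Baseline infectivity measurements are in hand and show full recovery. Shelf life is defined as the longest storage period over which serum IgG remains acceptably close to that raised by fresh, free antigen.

The time-zero material will not be assumed equivalent to free antigen. It is expected to raise less IgG, because residual polypeptides may obscure epitopes or compete for alum without affecting infectivity. Normalizing only to time zero would hide this loss, while attributing the whole gap to storage would exaggerate decay.

An unheated pilot will therefore precede the time course. At equal antigen and alum doses, it will compare coacervate-derived antigen with free antigen in buffer, in release solution, and in release solution plus polypeptides. Polypeptides alone will serve as a negative control.

Geometric mean titers (GMTs) against native antigen will be partitioned as follows:

GMT(stored) / GMT(free) = [GMT(time zero) / GMT(free)] × [GMT(stored) / GMT(time zero)].

The first factor measures processing and the second measures aging. A time point passes only if the lower confidence bound of the overall ratio exceeds the prespecified margin. If time zero fails, no shelf life will be assigned. Because prior evidence is limited, the processing factor will be estimated from our own data.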